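Why should one heat shock give two different results? Nematodes reared at 20°C respond by forming large stress granules in the gonad core, whereas those reared at 24°C rarely do, possibly because they have acclimated. A standard heat-shock reporter responds in both. Earlier conditions can thus shape a response while a familiar control gives no warning.

Users of our recording rigs should bear this in mind with proposals like the following.

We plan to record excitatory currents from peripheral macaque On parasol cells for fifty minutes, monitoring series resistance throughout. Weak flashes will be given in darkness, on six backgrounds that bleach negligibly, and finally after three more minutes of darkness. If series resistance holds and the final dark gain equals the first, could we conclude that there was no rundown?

The two measurements being equated have different lead-ups, and a physiological adjustment can outlive whatever prompted it. The backgrounds correspond to warm rearing, and series resistance, like the reporter, watches something else.

The resemblance does not extend to direction. In these cells a nonlinearity keeps dark gain a little under its peak, and prior light appears to ease that suppression. The resulting rise could offset real rundown, so you might accept a fading cell and attribute its losses to adaptation. Three minutes cannot be assumed to reset it.

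Matching dark gains therefore do not establish stability, however little pigment is bleached. Worms can all be reared alike, but your experiment requires changing light, so change the reference. Finish dark measurements before any background. Immediately record fixed flashes near 0.05 isomerizations per rod per second, return there after each test background, and exclude stretches where reference gain shifts persistently beyond trial-to-trial uncertainty.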